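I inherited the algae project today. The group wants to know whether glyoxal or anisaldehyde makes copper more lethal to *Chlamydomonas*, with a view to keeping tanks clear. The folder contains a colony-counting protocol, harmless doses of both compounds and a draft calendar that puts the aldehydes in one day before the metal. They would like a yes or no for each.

That calendar cannot support a no. Methylglyoxal helps copper kill *Mycobacterium tuberculosis* when added alongside it but seems protective beforehand, whereas para-hydroxybenzaldehyde helps beforehand and seems protective alongside. Those protective effects are poorly characterized, and I cannot predict either direction in algae.

I'll therefore run day-ahead and simultaneous dosing in parallel, with equally aged controls and several copper levels. For each, I'll work out log10(combination / aldehyde only) − log10(copper only / untreated), reading negative as sensitization and positive as protection. Once the signs repeat, I'll give an answer for each schedule.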